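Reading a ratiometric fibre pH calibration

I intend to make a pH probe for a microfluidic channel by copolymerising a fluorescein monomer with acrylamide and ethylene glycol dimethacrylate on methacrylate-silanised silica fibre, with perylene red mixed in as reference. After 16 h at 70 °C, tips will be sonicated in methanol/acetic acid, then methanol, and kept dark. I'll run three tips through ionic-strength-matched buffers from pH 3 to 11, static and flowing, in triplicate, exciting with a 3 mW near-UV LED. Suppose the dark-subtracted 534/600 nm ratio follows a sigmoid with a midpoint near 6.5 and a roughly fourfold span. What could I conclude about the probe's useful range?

Perylene red is only mixed into the polymer, so the methanol washes could extract some of it. If it were all lost, though, both wavelengths would report fluorescein and largely rise together, leaving a much flatter ratio. A fourfold sigmoid indicates that enough reference remains. Any loss during washing precedes calibration, and the dye is so insoluble in water that little more should leave in the buffers.

The midpoint near 6.5 fits fluorescein's monoanion-to-dianion transition. For an ordinary single-proton curve, about 80% of the response falls within one pH unit of the midpoint, so the useful range is roughly pH 5.5–7.5, with the greatest sensitivity near 6.5. A shallower fitted curve would widen that somewhat, at the cost of sensitivity. Towards pH 3 and 11 the ratio plateaus and cannot distinguish pH values usefully.

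You could therefore use the probe for mildly acidic to neutral samples at similar ionic strength, giving each tip its own calibration and estimating precision from the replicate scatter divided by the local slope.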